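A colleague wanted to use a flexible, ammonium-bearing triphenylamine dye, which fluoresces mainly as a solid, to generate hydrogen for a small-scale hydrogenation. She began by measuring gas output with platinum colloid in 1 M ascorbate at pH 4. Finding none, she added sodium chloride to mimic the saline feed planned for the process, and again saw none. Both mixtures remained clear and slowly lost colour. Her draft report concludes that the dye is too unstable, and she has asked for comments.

Data like these arise when a dye that needs to be immobilised in an aggregate stays dissolved, dissipating its excitation and gradually bleaching. Her mixtures had abundant ions, but probably the wrong ones. Ascorbate can dissolve cationic dyes, and chloride assembles them poorly. Charge-diffuse iodide or hexafluorophosphate pairs with the headgroups much more effectively.

Before rejecting the compound, she should titrate sodium iodide into the complete reaction medium, measuring fluorescence quantum yield and confirming particles microscopically. Around 25 mM is a sensible first guess, with the working dose set by the emission plateau. Concern about poisoning is no reason to skip this, as platinum can still produce hydrogen. She should then irradiate a nitrogen-purged suspension next to a matched vial receiving water, filter afterwards, and check that the solid carries the activity.

The particles should be made rapidly without heating. Annealing may reduce output by an order of magnitude, probably partly through lost surface area. Both that penalty and the dose are known for only one dye family, so her own controls must decide.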